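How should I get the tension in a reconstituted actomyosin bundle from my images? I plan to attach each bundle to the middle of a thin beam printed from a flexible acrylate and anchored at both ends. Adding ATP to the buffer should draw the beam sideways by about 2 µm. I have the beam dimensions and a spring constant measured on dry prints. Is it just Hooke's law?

First find out whether that spring constant holds in buffer. Some slender printed elastomer beams measure severalfold softer immersed, which would inflate your tensions, though this isn't established for your acrylate. Stiffness calculated from dimensions can also be far off.

Using an atomic force microscope, push the same few beams sideways at midspan in air and then in buffer. Recalibrate the cantilever in each, and reach 3–4 µm of wet deflection. Keep your constant if the stiffnesses match, and otherwise take the wet one. Apply Hooke's law if the wet curve is straight, or read tension off the curve if it isn't.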